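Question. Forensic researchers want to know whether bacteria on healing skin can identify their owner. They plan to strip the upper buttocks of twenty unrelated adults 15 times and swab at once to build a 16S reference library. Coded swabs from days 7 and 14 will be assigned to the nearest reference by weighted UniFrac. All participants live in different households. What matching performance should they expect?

Model answer. Microbes shared through cohabitation might blur identities, but these participants live apart. What matters more is that the identifying record is made after its source has been scraped away. As true signal dwindles, the background common to all samples takes over, and records lose their individuality.

Here the signal is bacterial DNA, which lies mainly in the outer skin and can be undetectable by about 15 strips. The library would then probably consist of failures and similar-looking contaminant profiles. Matching could approach chance, wrongly suggesting that healing skin carries no personal signature. With valid samples, differences between people outweigh those between depths, although that does not guarantee identification.

The researchers should build their deep references at about 10 strips and reserve 15 for wounding. Because reports from different laboratories conflict, they should first quantify 16S after 0, 5, 10 and 15 strips and find the deepest level clearly above air-exposed swabs. Surface and deep references should come from separate patches on one buttock, each verified against blanks. The other buttock should carry two wounds, one first swabbed on day 7 and the other on day 14.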